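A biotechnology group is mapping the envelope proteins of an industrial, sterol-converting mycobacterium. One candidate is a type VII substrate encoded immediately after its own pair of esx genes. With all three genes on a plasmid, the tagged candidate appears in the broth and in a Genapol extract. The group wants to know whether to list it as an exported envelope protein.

Which negative control should be built first?

Remove the plasmid's esx pair, sparing the promoter, the candidate's ribosome-binding site and its tagged gene. This can abolish both signals.

Why not simply mutate the secretion motif?

That can prevent release into broth without reducing extractability, so real signal could be discounted as background.

What makes the control acceptable?

Blots of cells, broth, extract and extracted pellet must show that the candidate is still made but reaches neither broth nor extract. Check this directly, because the recommendation derives from one other substrate.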